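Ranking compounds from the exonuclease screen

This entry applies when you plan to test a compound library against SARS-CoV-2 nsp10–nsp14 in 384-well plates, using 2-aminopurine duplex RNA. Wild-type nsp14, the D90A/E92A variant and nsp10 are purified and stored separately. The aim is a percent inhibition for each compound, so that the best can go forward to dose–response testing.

1. Test D90A/E92A first, because labs disagree. At least one preparation gives a slow, nsp10-dependent 2-aminopurine signal, while others show nothing by FRET or gel.
2. Read a blank, mutant alone, nsp10 alone and both together, well beyond the wild-type plateau. Ordinary RNase needs no partner, so repurify any subunit matching the mixture.
3. If only the mixture rises, retest fresh protein from equipment never exposed to wild type, since carryover mimics mutant activity.
4. Define 100% inhibition with no-enzyme wells, because a rising control inflates inhibition scores. Rank compounds on that scale.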